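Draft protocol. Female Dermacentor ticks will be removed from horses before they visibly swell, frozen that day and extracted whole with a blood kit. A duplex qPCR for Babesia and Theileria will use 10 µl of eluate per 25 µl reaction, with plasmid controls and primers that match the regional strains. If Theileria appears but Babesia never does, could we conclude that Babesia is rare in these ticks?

Comments. Primer mismatch is the obvious worry, but these primers fit the regional strains. The weaker point is that a heavy load of biological extract is judged against clean controls. Substances that travel with a sample can stifle a reaction while leaving those controls untouched. Protease digestion of plasma, for example, is held back by the plasma's own small solutes, which dialysis removes. Here the eluate could stifle amplification and make a common parasite look rare.

In Ixodes removed from hosts, kit-purified extracts can inhibit qPCR even when the ticks are flat. Some fail completely instead of amplifying late, and one target can fail while its partner works. Theileria positives therefore wouldn't validate the Babesia negatives. The Ixodes evidence is itself mixed, and for Dermacentor this is only a suspicion, which these steps should settle.

1. Select 40–50 negative extracts from the horse ticks.
2. Spike both targets into the master mix, and test each extract at 2, 5 and 10 µl beside a spike-only control.
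3. Count complete failures for each target, as well as checking Cq.
4. Adopt a volume without failures, trying 2 µl first and going lower if needed.
5. Retest all negatives in duplicate at that volume before calling Babesia rare.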